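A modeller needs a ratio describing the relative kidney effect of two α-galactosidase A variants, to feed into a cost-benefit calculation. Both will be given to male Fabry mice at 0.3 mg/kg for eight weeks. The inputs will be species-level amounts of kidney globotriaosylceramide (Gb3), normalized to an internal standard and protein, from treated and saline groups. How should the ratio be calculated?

Each kidney total arises as T = N + H1 + H2, the sums of Gb3 with zero, one and two extra hydroxyls. This regimen lowers N but leaves H1 and H2 essentially unchanged, for unknown reasons. About half of T remains.

Let f be the hydroxylated fraction in saline controls, and r the fraction of N surviving treatment. Then

T / T(saline) = f + (1 − f)r.

For variants A and B, the ratio of totals is therefore

[f + (1 − f)rA] / [f + (1 − f)rB].

The shared term f pulls this toward one. With illustrative values of f = 0.5, rA = 0.04 and rB = 0.12, totals read 52% and 56%, and the cost model would treat the variants as nearly interchangeable. Using N alone gives rA/rB, or one third.

This is algebra, and better separation of real variants is not established. Report all three classes against saline. If H1 + H2 is substantial and unchanged, first try the ratio of N values in the model, alongside the ratio of totals.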